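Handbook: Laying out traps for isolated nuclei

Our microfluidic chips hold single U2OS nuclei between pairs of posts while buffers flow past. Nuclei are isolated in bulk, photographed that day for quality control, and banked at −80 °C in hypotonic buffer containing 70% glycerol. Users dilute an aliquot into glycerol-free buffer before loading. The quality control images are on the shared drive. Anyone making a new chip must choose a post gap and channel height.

1. Take final dimensions from banked nuclei. Returning them to their original buffer may leave them much smaller than in the quality control images, so they could slip through gaps chosen from those.
2. For an initial sketch, use 0.74 times fresh width and 0.67 times fresh height. Add channel clearance afterwards so that it is not scaled too.
3. Divide a preparation and size at least 20 nuclei fresh and 20 after banking, in running buffer on the chip surface. The default factors are provisional and may not suit our line.
4. Record width as the mean of both optical axes, and height from a calibrated stack. Attached nuclei flatten, so one cannot stand in for the other. Those in flow may be rounder.
5. Repeat at your usual delay between thawing and loading, since nuclei might slowly recover.
6. Choose gaps from the whole thawed size range, because the smallest nuclei escape first.

Do not apply these factors to fixed nuclei, nuclei frozen within cells or other storage media, for which they are not established.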